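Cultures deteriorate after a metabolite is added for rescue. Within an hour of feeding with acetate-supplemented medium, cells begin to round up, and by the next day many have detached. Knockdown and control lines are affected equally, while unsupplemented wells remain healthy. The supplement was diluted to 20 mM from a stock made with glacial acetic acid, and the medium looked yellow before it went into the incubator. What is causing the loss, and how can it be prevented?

The medium is too acidic. At 20 mM, acetic acid consumes much of the bicarbonate buffer, which explains the yellow color and the rapid damage to both lines.

Make a 1 M sodium acetate stock instead, adjust it to about pH 7.4, and filter sterilize it. Neutralizing the existing stock with NaOH also works. Avoid the pH 5.2 sodium acetate used for DNA precipitation. Equilibrate the supplemented medium in the incubator and confirm a pH of 7.2 to 7.4 before feeding.

Restart with fresh cells and test 1, 2.5 and 5 mM, which is usually enough for rescue. If you need 20 mM, include a 20 mM NaCl control for the added osmolarity. Any toxicity remaining at normal pH calls for a lower dose.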